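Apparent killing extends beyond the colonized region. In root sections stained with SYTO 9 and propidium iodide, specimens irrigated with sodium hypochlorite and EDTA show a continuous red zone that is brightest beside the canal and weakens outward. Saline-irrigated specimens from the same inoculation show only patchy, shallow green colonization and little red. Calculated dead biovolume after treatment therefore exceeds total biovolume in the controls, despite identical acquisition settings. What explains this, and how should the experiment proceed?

Most likely, propidium iodide is staining treated dentin. Hypochlorite degrades collagen and EDTA compounds the erosion, leaving a porous matrix that probably retains dye. The damage fades with depth, mimicking killing. Altered autofluorescence, or controls underestimated because a smear layer excludes dye, are less likely.

- Irrigate sterile sections with each regimen and image them stained and unstained at matching depths. A red zone only after staining confirms dye retention, while one without stain indicates autofluorescence.
- If neither appears, check freshly split saline controls by SEM for deeper bacteria, and clear their cut faces briefly with EDTA before restaining.
- Next time, prepare roots with saline, brief 17% EDTA and a water rinse, reserving hypochlorite for treatment. Afterward, neutralize with 5% sodium thiosulfate and rinse well after staining. Neither reverses the damage, so count only bacteria-sized objects inside tubules, above matched sterile background.

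Set aside the current dead biovolumes and any red/total ratios. If background persists, measure killing by culturing dentin shavings from successive depths.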